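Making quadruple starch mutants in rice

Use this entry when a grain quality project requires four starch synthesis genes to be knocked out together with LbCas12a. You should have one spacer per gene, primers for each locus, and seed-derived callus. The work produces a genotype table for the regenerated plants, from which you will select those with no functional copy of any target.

These genotypes arise from editing during tissue culture, and their completeness depends heavily on construct architecture.

1. Flank every crRNA with hammerhead and HDV ribozymes, and join the units by Golden Gate. Despite Cas12a's processing ability, strongly expressed arrays flanked only at their ends often leave alleles unedited.
2. Drive guides and nuclease from separate strong Pol II promoters, because step 1 gives near-complete editing only in this combination. Avoid one long U6 transcript, which edits poorly.
3. Reserve a shared nuclease-array transcript, closed by an extra direct repeat, for size-limited vectors, since it produces fewer quadruple mutants.
4. Label loci wild type, monoallelic, biallelic or chimeric. Confirm digests by amplicon sequencing, because bands can be ambiguous.
5. Validate designs locally using matched spacers and 30 or more independent lines each, since laboratories report conflicting outcomes and support comes from few guide sets at 32 °C. Compare f, the fraction biallelic at all four loci.
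6. Regenerate at least ln(0.05)/ln(1-f) lines, which gives a 95% chance of recovering a complete mutant.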